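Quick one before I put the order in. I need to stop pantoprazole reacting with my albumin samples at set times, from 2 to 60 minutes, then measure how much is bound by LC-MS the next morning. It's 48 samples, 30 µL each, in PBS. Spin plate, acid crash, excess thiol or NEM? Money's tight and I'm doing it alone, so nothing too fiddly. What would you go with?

I'd go with the spin plate. It removes free drug while preserving the adducts, and one 96-well desalting plate with a roughly 7 kDa cutoff covers everything. Acid activates pantoprazole, excess thiol strips any disulfide-linked drug, and NEM blocks free cysteine but leaves the drug present and adds another mass.

Before ordering, check that the plate accepts 30 µL and that your centrifuge takes it stacked on a collection plate. Equilibrate it in 50 mM ammonium acetate near pH 7. Stagger the starts, longest incubation first, so everything finishes together, then load with a multichannel and spin, typically at 1,000 g for two minutes. Count the start of the spin as the stop time, and practise once, since loading matters for the two-minute point.

Include drug-free albumin and a sample dosed just before spinning to show your background. Seal and freeze overnight, then run intact protein without reductant, keeping acid out until injection. Besides the disulfide at about +365 Da, check near +182 Da, since at neutral pH pantoprazole may leave just its benzimidazole portion on cysteine, in a form that resists reduction.

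Without a plate rotor, use NEM at 10 mM final and freeze promptly. It's cheaper, but unreacted albumin will gain 125 Da, possibly more than once.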